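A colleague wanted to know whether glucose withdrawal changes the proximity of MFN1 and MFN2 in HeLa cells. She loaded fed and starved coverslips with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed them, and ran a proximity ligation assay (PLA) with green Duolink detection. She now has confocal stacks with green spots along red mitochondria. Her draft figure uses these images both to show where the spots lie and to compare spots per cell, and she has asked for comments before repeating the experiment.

Loading live cells with MitoTracker Red CM-H2XRos can lower the number of PLA spots detected afterward. Her images can show location, but her counts may be too low. Equal loading does not guarantee equal loss, because uptake depends on membrane potential, which starvation may change. The evidence is thin, and neither the size nor the cause of the loss is established, so she cannot apply a correction. She should repeat the work as follows.

1. Seed parallel counting and localization coverslips for both conditions in every independent experiment.
2. Keep MitoTracker off the counting coverslips and their negative controls. This is the change that matters most. Include primary antibody omission and, ideally, cells lacking one mitofusin.
3. Load only the localization coverslips, alive, at 500 nM for 30 minutes.
4. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Process them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, and mount with DAPI.
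5. Take whole-cell z-stacks of the counting set and make maximum projections. Apply one threshold chosen from the negative controls, and divide total spots by nuclei.
6. Overlay spots on mitochondria in single planes of the stained set, since projections can create false overlap. Leave these cells out of the counts.
7. Measure mitochondrial volume per cell in the stained set. If membrane potential differs, use mitochondrial area from immunofluorescence on extra coverslips instead. If content changes, also report mean dye-free spots per cell divided by mean content per cell.

If she needs both readouts from one cell, she should first image stained and unstained coverslips identically in each condition and calculate the loss as 1 − (stained spots per cell / unstained spots per cell). Combining the readouts is justified only if that loss is similar across conditions and small beside the starvation effect.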